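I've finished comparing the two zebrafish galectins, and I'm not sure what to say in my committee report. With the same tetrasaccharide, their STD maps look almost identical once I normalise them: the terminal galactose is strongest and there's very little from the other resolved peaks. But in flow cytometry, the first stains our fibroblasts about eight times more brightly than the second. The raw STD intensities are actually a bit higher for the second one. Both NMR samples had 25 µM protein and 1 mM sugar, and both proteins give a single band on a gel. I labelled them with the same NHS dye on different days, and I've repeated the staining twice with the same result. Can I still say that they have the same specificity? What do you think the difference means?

You can say that they give similar STD patterns with this tetrasaccharide, but one ligand can't establish the same specificity. They could depend differently on the neighbouring sugar, since STD can miss contacts through hydroxyls or unresolved protons. The slightly higher raw STD doesn't mean tighter binding either, because intensity also depends on exchange rate and protein size.

My first suspect for the eightfold difference is the labelling. NHS reactions vary from day to day, and repeating the staining with the same conjugates wouldn't reveal that. Measure dye per protein from the absorbance spectra, correcting A280 for the dye. If they differ, relabel side by side, aiming for one or two dyes per protein, with lactose present to protect the site and removed afterwards.

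Next, the second protein may have lost activity through labelling or oxidation, to which some galectins are prone. Neither a gel nor NMR on unlabelled protein would show this. Check what fraction of each conjugate binds lactose agarose, and if it is low, use freshly purified protein kept reduced.

If both checks pass, the difference is probably real. The first galectin may oligomerise more readily and gain avidity on cells, or prefer glycans your tetrasaccharide doesn't represent, such as sialylated or extended chains. Size exclusion addresses the former and a glycan array the latter. Before either, titrate both on cells from about 0.1 to 10 µM, with and without 50 mM lactose, to confirm that the bright staining depends on carbohydrate binding. Competing one conjugate with each unlabelled protein would also compare them independently of the dye. To test the neighbouring sugar's role, run matched STD on both with methyl β-galactoside and a linkage isomer of your tetrasaccharide.

For the report, I'd write: “Both galectins show similar STD patterns with the tetrasaccharide, dominated by the terminal galactose. The first stains fibroblasts about eightfold more brightly with the current labelled preparations. We will test whether this reflects labelling, activity, avidity or recognition of other cellular glycans.”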